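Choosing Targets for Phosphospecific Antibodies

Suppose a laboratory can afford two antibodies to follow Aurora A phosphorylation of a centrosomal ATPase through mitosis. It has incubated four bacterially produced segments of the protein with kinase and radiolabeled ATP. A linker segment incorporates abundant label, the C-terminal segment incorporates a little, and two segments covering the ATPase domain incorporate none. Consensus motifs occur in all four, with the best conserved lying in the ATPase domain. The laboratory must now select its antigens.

The customary choice is to take both antigens from the brightest segment, but this largely rewards solubility and flexibility. A domain that folds badly in bacteria can conceal its sites so thoroughly that it gives no signal, although a smaller piece of the same sequence labels efficiently. Evidence on the frequency of this effect is sparse, and each blank region needs its own test before antigens are ordered.

1. Annotate all predicted sites and their conservation, including those within the ATPase fold.
2. Cover each cluster in or beside the fold with a longer construct and a nested one, starting near 120 residues. Place the ends in loops where possible, and leave sequence on both sides of every site.
3. Document solubility. A strong band of the correct size is no proof of folding.
4. Assay with Aurora A and its activator TPX2, alongside kinase-dead, tag-only, and no-substrate reactions.
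5. Calculate (signal − background) / moles of substrate. A region qualifies when any construct covering it shows reproducible, kinase-dependent incorporation.
6. Shorten or reposition constructs that remain negative, even if another kinase labels them. Exclude a region, provisionally, only after short, soluble versions fail.
7. Take conserved sites from all qualifying regions forward, irrespective of intensity, and identify the modified residues by alanine replacement or mass spectrometry.

Antigen selection should then rest on conservation, evidence from native protein, and function. Native evidence matters because truncation may expose a residue that the kinase never reaches in cells. Function is assessed by asking whether alanine and glutamate variants rescue a null mutant, although failure of both may indicate either structural damage or a need for phosphate turnover. An intensely labeled linker site may prove dispensable while a conserved domain site proves essential.

Nested constructs are less necessary when folded, active full-length protein is available, and they may mislead if recognition requires a distant docking site.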